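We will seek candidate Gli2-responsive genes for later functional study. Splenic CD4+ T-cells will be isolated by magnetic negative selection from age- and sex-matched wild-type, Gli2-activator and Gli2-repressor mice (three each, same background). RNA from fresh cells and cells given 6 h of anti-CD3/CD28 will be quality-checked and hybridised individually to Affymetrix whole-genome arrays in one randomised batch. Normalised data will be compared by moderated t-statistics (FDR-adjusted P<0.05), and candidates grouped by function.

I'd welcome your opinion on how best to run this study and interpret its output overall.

Negative selection leaves CD4 and the T-cell receptor unbound, so the antibodies and beads should cause little signalling. Dissociation and handling can induce immediate-early genes, but brief, cold, matched processing should make this similar across genotypes. Residual non-T-cells matter only if their proportions differ enough to create lineage-marker hits, which a purity check would reveal.

Anti-CD3/CD28 changes thousands of transcripts, and Gli2 activity may alter the strength of that response or the starting mix of T-cell subsets. Some differences at six hours will therefore be indirect. That would undermine a claim of direct Gli2 binding, but such genes remain legitimate candidates, and the fresh samples help separate baseline from activation-dependent effects. Labelling and probe biases are shared across the randomised batch and should largely cancel within each gene.

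The study is sound as planned. Each transgenic should be compared with wild type within each condition, with a genotype-by-stimulation term and pairing by mouse. Candidates passing the FDR threshold can be ranked by effect size, favouring opposite responses to activator and repressor without requiring them. With three mice per group, modest effects may be missed. The output is a list of direct and indirect Gli2-responsive candidates, with functional groups guiding qPCR confirmation and later experiments.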